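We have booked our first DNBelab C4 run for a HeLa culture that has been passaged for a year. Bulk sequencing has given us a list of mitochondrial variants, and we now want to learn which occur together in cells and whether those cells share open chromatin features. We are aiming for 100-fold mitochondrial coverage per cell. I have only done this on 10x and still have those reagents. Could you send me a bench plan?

The essential change is to use methanol where your 10x preparation used formaldehyde. On C4, expect mitochondrial fragments to make up half or more of the library with methanol, against perhaps a sixth with formaldehyde. Transcription start site enrichment should also benefit. Crosslinks blocking PCR in droplets are a possible explanation.

Run all spins for 5 minutes at 4°C.

1. Hold washed cells in 1 mL of precooled absolute methanol on ice for 10 minutes.
2. Pellet at 300 × g, resuspend gently in 1 mL of cold PBS, and pellet again.
3. Incubate on ice for 10 minutes in 100 µL of 10 mM Tris-HCl pH 7.5, 10 mM NaCl, 3 mM MgCl₂, 1% BSA and 0.1% NP-40.
4. Wash three times at 400 × g in 1 mL of that buffer, made at pH 7.4 without detergent.
5. Resuspend in PBS with 1% BSA, count with DAPI, and tagment.

These expectations rest on little evidence, so sequence a pilot and use its mitochondrial fraction and duplicate rate to budget for your target coverage.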